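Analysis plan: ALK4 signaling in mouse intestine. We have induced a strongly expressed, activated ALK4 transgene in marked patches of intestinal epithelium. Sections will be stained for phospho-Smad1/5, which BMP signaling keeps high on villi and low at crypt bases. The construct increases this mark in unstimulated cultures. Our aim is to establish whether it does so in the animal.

The natural first analysis would pool all marked cells and test for an increase. That could miss the main effect, because abundant ALK4 may take type II receptors away from BMP complexes. Villi could then lose more signal than the transgene supplies, whereas unstimulated cultures have almost none to lose.

We will therefore make two separate comparisons with unmarked neighbors, scoring villi for loss and crypt bases for gain. Normal neighboring villus staining will exclude technical failure, and Bmpr1a depletion will provide a reference for loss.

If villus signal drops, the decisive follow-up will compare control, ALK4, ACVR2A, and ALK4 plus ACVR2A. Restored or excessive signal in the combination, with little effect of ACVR2A alone, will favor competition for this partner. That remains an inference, because ACVR2A might simply strengthen ALK4.

Separately, we will deplete the preferred substrates Smad2/3, with and without the transgene. Any uncovered signal that persists after Bmpr1a depletion will support direct phosphorylation. Claims about normal ALK4 function will require tissue lacking ALK4.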